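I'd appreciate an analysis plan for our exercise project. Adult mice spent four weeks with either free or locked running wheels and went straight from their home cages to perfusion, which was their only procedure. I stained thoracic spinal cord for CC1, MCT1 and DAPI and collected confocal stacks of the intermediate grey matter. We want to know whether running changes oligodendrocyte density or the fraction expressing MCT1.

The standard approach counts CC1-positive cells as mature oligodendrocytes, and its weakness is that grey matter neurons can also label near a fresh contusion. That labelling depends on injury. Your mice had no procedure before perfusion, so you can use CC1 in their grey matter in the ordinary way.

1. Select sections at regular intervals through the same thoracic segments, and have someone conceal the wheel assignments.
2. Outline the intermediate grey matter using consistent landmarks.
3. Count CC1-positive cell bodies containing a DAPI-stained nucleus, with a fixed rule for cells touching the edges. Divide by the sampled volume to obtain density.
4. Set an MCT1 threshold from your staining controls and score each counted cell in single optical planes, so that signal from neighbouring vessels is not included. Divide the double-positive count by the CC1 count.
5. Calculate one density and one fraction per mouse, then compare the groups and give confidence intervals.

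You can describe any difference as a change in grey matter oligodendrocytes. Your existing stacks are sufficient for this analysis.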